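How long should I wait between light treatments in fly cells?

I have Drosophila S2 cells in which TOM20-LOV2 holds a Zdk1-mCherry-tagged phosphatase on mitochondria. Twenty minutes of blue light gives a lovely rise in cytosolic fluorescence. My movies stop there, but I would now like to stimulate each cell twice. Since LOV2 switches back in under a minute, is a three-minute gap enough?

Cytosolic fluorescence falls only as cargo rebinds accessible anchors, however quickly LOV2 resets. Plain TOM20-LOV2 tends to aggregate, so your phosphatase could remain free despite excellent release.

Film one full exposure plus half an hour of darkness. For each cell, divide the bleach-corrected fall by the preceding rise. If that ratio approaches one, keep your construct and use the observed waiting time. Otherwise, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, budget for only half the cells resetting. That estimate rests on one cargo in human cells, so check yours.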